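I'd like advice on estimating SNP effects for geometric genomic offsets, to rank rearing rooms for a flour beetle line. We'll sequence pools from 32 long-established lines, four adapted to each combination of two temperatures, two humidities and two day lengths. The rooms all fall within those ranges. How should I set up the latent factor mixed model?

Several predictors and only a few dozen populations can be a troublesome pairing. If the predictors covary, the model can't tell whose effect it is seeing. With field climates, this probably adds uneven noise to offsets and misorders destinations, so people may fit each variable alone.

That confusion requires correlation, and your design has none. Every combination appears equally often, so temperature tells you nothing about humidity or day length, and there is no shared effect to divide.

Use one joint model with all three standardized variables. Pick the number of latent factors from the genetic principal components, put the rooms on the same scale, and rank them from lowest offset upward.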